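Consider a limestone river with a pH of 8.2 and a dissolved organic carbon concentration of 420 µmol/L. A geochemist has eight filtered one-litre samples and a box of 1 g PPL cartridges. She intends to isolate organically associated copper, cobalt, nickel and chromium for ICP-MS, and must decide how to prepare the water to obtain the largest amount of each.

The customary choice is to load the water unaltered so that its complexes survive. Its flaw is that a surviving complex must also stick to the sorbent, and at pH 8.2 most are too highly charged to do so.

She should instead add trace-metal-grade HCl until the pH reads 2, then load slowly onto cartridges conditioned with methanol and 0.01 M HCl. The resulting gain in metal equals the gain in retained carbon multiplied by the fold change in metal per carbon.

Carbon retention rises about fourfold. Each unit of carbon keeps roughly half as much copper, giving 4 × 0.5, or twice the yield. Cobalt per carbon hardly shifts, so cobalt gains the full factor of four. Nickel approximately doubles, while chromium climbs tens of times from almost nothing.

Because these estimates have a narrow basis, she should confirm them with blank-corrected replicates at each pH. Greater yield does not demonstrate that the original complexes remain intact. Nor does the copper and nickel advantage persist seaward, where salinity reaches about 17.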